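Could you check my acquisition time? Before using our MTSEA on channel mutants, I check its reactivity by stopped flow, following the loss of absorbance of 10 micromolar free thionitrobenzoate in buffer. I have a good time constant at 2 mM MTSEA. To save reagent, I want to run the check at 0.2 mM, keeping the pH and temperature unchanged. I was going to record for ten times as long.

Your plan is right. Proportional scaling can fail for a cysteine inside a channel, where a slow protein movement may cap the modification rate at millimolar reagent. Your thiol is a small molecule free in solution, so it has no such movement to wait for.

Use τ = 1/(kC). At 0.2 mM, MTSEA remains in twentyfold excess, and the unchanged pH preserves the ionization of both reactants. Multiply your measured time constant by ten, record for five of those longer time constants, and fit a single exponential as usual.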